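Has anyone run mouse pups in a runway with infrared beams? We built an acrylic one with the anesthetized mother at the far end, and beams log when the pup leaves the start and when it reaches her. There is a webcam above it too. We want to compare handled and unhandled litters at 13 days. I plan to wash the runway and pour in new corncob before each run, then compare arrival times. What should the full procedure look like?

**Best answer:** A quick comparison of those times could report "no effect of handling" when hardly any pups left the start, or "stronger attachment" when one group was simply less afraid. On completely clean bedding, most 13-day-old mice may freeze, even within reach of their mother's scent. Unfamiliar surroundings are the likely reason, and a washed runway is just as unfamiliar as a washed cage. Put some home odor throughout the floor.

1. Bag enough dirty bedding from each home cage for all of that litter's runs. Take it from the same area, the same number of days after a change.
2. Combine 30 cc with every 100 cc of clean corncob, which is about 23% soiled. That amount serves a standard cage, so scale it to your floor area. Spread it uniformly, because a concentrated patch could hold a pup's attention, and check that it clears the beams.
3. Place the mother identically each time and run pups singly for five minutes with the webcam on. Provide warmth for her and the waiting litter.
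4. After each run, dump the bedding, wash and dry the runway, and refill it with the same mixture. Never substitute plain corncob or another litter's batch.
5. Use the video to mark zones along her belly and back. Record entry, latency, total time in both zones and mean distance to the closer one. Score immobility too, since an unbroken beam cannot tell you why a pup failed to arrive.
6. Treat timeouts as censored, run several pups per litter, and include litter in your model.

The recipe rests on limited experience in cages, so try your runway with untreated pups from several litters first. Most should reach her. Freezing calls for another look at the bedding, whereas slow progress calls for more time, at the cost of longer separation. Settle both before comparing groups.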